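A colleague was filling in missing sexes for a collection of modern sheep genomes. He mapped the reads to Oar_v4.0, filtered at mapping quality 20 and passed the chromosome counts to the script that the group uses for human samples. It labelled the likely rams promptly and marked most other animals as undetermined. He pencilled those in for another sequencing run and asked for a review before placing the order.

Reset the cutoffs from the sheep's own distribution before ordering any sequencing. Human rules require the X-to-autosome coverage ratio, Rx, to be confidently above 0.80 for a female. With this reference, ewes tend to land near 0.74 and rams near 0.42, possibly because the assembly is incomplete. More reads would leave them in the same place, and the undetermined animals are probably ordinary ewes.

He should divide length-normalised X counts by each of the 26 length-normalised autosomal counts, taking the mean as Rx and the standard deviation over √26 as SE. After plotting the collection and confirming two modes, he can locate them with two-cluster k-means. The higher, at about double the lower, is female.

Both cutoffs belong in the gap. A sensible start is XX where Rx − 1.96 × SE exceeds 0.65 and XY where Rx + 1.96 × SE is under 0.50, with no call otherwise. These values are provisional, so he should check them against any surviving records. Animals outside both clusters are the ones to investigate further.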